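A trace of calcium remains in an ordinary "calcium-free" wash. That sounds negligible, yet the human ion channel TRPM2, once inactivated by calcium, won't recover in it, probably because the inactive channel grips calcium so tightly. A wash with a stronger calcium-binding agent brings partial recovery.

The general point is that ceasing to supply a ligand doesn't ensure that a protein is free of it.

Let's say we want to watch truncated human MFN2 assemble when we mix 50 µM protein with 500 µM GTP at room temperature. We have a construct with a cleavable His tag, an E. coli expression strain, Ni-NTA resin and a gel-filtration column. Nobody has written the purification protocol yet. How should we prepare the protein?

Ask where the starting material has been. Ours will have met its ligand long before we add any, and a molecule that is still responding to one exposure has little room to respond to another.

For calcium, read bacterial nucleotide; for the wash, purification; for the trapped channel, a persistent dimer. We could end up declaring that GTP barely promotes assembly. The analogy won't give us the remedy, though, because here we must coax out a ligand carried from the host, and those conditions have to be learned for this protein.

With the customary 400 mM salt and 5 mM magnesium, MFN2 stays nucleotide-bound and mostly dimeric. So lyse, wash and elute in 1 M NaCl, and dialyze overnight in 800 mM, all cold and without magnesium. Magnesium generally stabilizes bound nucleotide, and salt plausibly loosens the dimer. Save 150 mM KCl and 5 mM MgCl₂ for gel filtration. Then check that the protein is monomeric and that a denatured aliquot shows no nucleotide by HPLC.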